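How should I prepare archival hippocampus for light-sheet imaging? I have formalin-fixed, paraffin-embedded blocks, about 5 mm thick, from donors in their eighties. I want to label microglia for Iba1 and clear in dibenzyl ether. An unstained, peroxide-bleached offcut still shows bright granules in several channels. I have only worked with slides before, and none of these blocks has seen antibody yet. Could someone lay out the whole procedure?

Those granules are probably lipofuscin. Quench them with copper sulfate, and do it before adding any antibody. On slides you would normally quench last, but in cleared blocks that takes down the specific signal too, so contrast may not improve. Copper probably affects the bound fluorophores, though this is unproven, and washing may not bring them back. Early treatment lasts through weeks of staining and clearing.

Shake gently at room temperature except where noted.

1. Dewax and rehydrate. Take the blocks through graded tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate. Alcohols can leave large pieces opaque.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, in the dark at 4°C. Give two one-hour PBS washes.
3. Quench now, for three hours in the dark, using 10 mM copper sulfate in 50 mM ammonium acetate at pH 5.
4. Give two one-hour PBS washes and a third overnight.
5. If Iba1 is weak in a pilot, retrieve with 10–30% formic acid for three hours and wash. Hot citrate or Tris-EDTA can ruin blocks.
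6. Permeabilize, block, and label at 37°C, allowing up to four weeks. Feed antibody in gradually so you avoid a bright shell around a dark center. Four 1:800 doses, half a week apart, give 1:200 over two weeks.
7. Wash, dehydrate in THF, delipidate in dichloromethane, and transfer to dibenzyl ether.

Labs have had mixed results, and the evidence on order is only qualitative, so try offcuts first. Prepare matched pieces with and without step 3, each with a no-primary control. Image them identically and record background and background-subtracted Iba1 signal separately, at the edge and in the middle. Commit your blocks if the granules fade and the microglia stay bright.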